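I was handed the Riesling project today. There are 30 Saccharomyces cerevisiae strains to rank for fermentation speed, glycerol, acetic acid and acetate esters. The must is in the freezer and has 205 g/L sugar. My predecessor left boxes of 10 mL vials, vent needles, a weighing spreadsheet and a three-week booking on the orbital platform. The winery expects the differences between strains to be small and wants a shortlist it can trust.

Small differences call for tight replicates. My instinct is to mix, but in vials this size that adds scatter, probably through oxygen uptake. Of the options tested, 5 mL standing still repeats best, so that is my default.

Shaking would also alter what I am ranking. With 5 mL, I should expect faster fermentation, somewhat more glycerol, about half the higher alcohol acetates and usually less acetic acid. Dropping to a shaken 3 mL would turn that last effect around, leaving acetic acid and acetaldehyde far too high for wine. I couldn't catch it from mean CO2 curves, which can look just like those from larger shaken reactors.

At the bench, I will sterile-filter the must, dispense 5 mL and add 2 × 10⁶ viable cells/mL. Each vial gets a tight cap, a 26G needle and a place on a fixed shelf at 24 °C. I will weigh morning and evening, divide mass lost by 0.005 L, and fit a loess curve with span 0.45.

My theoretical CO2 is 0.482 × 205 = 98.8 g/L. Lag ends at 2 g/L, and I will count from there to 35%, 50% and 80% of that total. I will only compare end products once residual sugar is below 1.5 g/L.

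This advice rests on limited evidence and other labs report mixed outcomes, so a pilot comes first. I can use the platform booking to run four strains, still and shaken, with six replicates apiece. For each trait I will take CV = 100 × SD / mean within strains and average across them, then add up the kinetic and metabolite averages separately. The lowest sums win. I also want total CO2 loss to have a CV under about 3%, with acetaldehyde near 20–80 mg/L and acetic acid near 0.2–0.6 g/L. If both are high throughout, I will look for excess aeration.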